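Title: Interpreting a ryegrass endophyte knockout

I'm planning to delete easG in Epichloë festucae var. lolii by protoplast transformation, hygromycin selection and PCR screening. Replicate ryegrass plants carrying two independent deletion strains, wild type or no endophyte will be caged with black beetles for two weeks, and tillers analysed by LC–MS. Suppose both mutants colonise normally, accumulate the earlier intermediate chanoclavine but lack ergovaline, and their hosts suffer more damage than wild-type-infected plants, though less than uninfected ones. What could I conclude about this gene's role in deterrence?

I'll trace the alkaloid from its source. The fungus converts tryptophan through several steps to chanoclavine and then its aldehyde. EasG helps turn that into agroclavine, which leads on to lysergic acid and ergovaline. Deleting easG should leave material stranded around chanoclavine and remove everything downstream, exactly as supposed.

Could protoplasting or selection have shut production down instead? A general shutdown would remove chanoclavine too, and poor fungal growth would show up as poor colonisation. An accidental defect would have to spare the early pathway and block the later part in two independent strains, just where the deletion predicts. That is very unlikely. Complementation would add confirmation, but the reading doesn't hinge on it.

From the fungus, the compounds pass into the tiller, where they are either eaten or extracted. Could ergovaline be lost before reaching the detector? It can degrade or epimerise to ergovalinine, but wild-type tillers undergo the same handling, so their signal rules out wholesale loss. The beetle, however, encounters more than one change: the mutant lacks agroclavine, lysergic acid and its other amides as well as ergovaline, and it carries extra chanoclavine. That limits which molecule I can credit, while leaving the gene's role clear. Products of separate pathways, such as peramine or indole-diterpenes if this strain makes them, should remain.

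I'd conclude that easG is required for ergovaline synthesis and contributes to black beetle deterrence, most likely through ergovaline or other ergot alkaloids downstream of its step. The mutants' remaining advantage over uninfected plants shows that part of the protection is independent of easG. That part could come from chanoclavine, other fungal metabolites or changes in the plant, and assigning it to a particular compound would need an earlier pathway knockout or feeding tests with purified compounds.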